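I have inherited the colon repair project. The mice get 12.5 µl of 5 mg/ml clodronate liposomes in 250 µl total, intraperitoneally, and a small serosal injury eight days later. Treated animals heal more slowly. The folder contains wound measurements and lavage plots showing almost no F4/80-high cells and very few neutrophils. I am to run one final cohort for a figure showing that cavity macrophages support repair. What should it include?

Above all, I need liver and omentum alongside lavage, from treated and control mice, starting 24 hours after injection. Our dose works out to 0.0625 mg. That clears the cavity quietly, but liposomes still travel through lymph into blood and remove most Kupffer cells. Low neutrophils tell me nothing about that spread.

I will repeat the sampling on injury day and at harvest. By then, monocytes may have refilled the liver, so I will gate F4/80-high, CD11b-intermediate cells regardless of TIM4 and record both their number and their TIM4-positive share. A normal number with a low share means replacement. The omentum probably loses some macrophages too. Support for that is indirect, so I will look myself, separating by CD102 before comparing TIM4.

Could those losses slow healing? That is unsettled, so the figure needs a rescue arm. On day eight I will return 100,000–200,000 purified congenic cavity macrophages, then check healing and whether donors also settled in the omentum. Until that works, my legend will attribute the delay to macrophage depletion in several tissues.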